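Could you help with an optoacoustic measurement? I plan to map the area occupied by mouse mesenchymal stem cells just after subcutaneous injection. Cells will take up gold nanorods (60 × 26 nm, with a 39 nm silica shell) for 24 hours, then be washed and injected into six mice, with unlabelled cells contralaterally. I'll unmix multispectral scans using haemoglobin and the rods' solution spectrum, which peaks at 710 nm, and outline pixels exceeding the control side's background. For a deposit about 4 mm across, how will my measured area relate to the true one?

Your measured area should be close to the true one, probably a little larger. A deposit 4 mm across covers about 12.6 mm², and I would expect roughly 13 to 16 mm² on a typical small-animal scanner.

The small excess comes from blur. With a resolution of roughly 0.15 to 0.3 mm and a threshold just above background, the outline will fall perhaps 0.1 to 0.2 mm outside the real edge. Light reaches a subcutaneous deposit easily, and just after injection the label still marks the cells you delivered.

Unmixing does require the rods to keep their spectrum when packed into vesicles, where bare rods can couple and their peak can broaden and shift. Strong coupling, however, needs gaps smaller than about a rod's width. Even when two of your particles touch, their shells hold the gold about 78 nm apart, three times that width, and such thick shells should remain effective spacers over 24 hours. The 710 nm solution spectrum is therefore a suitable reference for separating the labelled cells from haemoglobin.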